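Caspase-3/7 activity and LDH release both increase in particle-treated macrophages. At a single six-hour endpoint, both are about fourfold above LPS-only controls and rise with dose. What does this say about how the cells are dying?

It shows dose-dependent membrane rupture and executioner caspase activity in the same population, but it doesn't identify the death pathway. One bulk endpoint can't tell you which came first, or whether both happened in the same cells.

With LPS-primed macrophages and particles, my first suspect is lysosomal damage causing NLRP3-dependent pyroptosis, inflammasome-independent necrosis, or both. Inflammasomes also activate caspases-3 and -7, so that signal needn't mean apoptosis, and particles such as silica often kill even when NLRP3 is blocked. The other main possibility is apoptosis followed by lysis, through secondary necrosis or GSDME cleavage. The matching fourfold increases mean little because the assays have different baselines. Express LDH as a percentage of detergent lysis, and compare caspase activity with a staurosporine control.

The quickest way to separate these is to image every 10 to 15 minutes for six to eight hours with a caspase-3/7 reporter and propidium iodide (PI). Shrinkage, blebbing and reporter signal well before PI entry indicate apoptosis followed by lysis. Swelling with PI entry first, or simultaneously, favors pyroptosis or necrosis. Without imaging, repeat both assays at one, two, four and six hours.

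Alongside that, add 1 to 10 µM MCC950 or about 25 µM VX-765 half an hour before the particles, and measure IL-1β too, with nigericin as the positive control. If both LDH and IL-1β fall, pyroptosis is likely. If only IL-1β falls, the inflammasome is active but dispensable for death, so try about 2 µM cytochalasin D to test whether killing requires uptake. Blot cells plus supernatant for cleaved GSDMD, caspase-3 and GSDME, and confirm with knockouts if available, since peptide caspase inhibitors are not very selective.

Include particles in cell-free wells and in a known lysate, too. They can distort optical readings and adsorb LDH, so spin supernatants before assaying them.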